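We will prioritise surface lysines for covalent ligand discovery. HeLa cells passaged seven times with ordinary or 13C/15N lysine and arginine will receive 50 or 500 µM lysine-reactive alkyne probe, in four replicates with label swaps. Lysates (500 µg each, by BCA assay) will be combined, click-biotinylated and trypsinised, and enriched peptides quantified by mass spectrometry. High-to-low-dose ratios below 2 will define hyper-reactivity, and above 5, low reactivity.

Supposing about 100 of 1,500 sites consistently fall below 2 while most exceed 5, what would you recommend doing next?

I start from what the ratio measures. A slowly reacting lysine should gain about tenfold more label from tenfold more probe, whereas one already near completion gains little. With simple first-order labelling, a ratio below 2 means that the site is at least about half labelled at 50 µM.

If these hits later proved worthless despite good label swaps, what would I have missed? My first suspect would be compression of the dose difference, perhaps through limited probe solubility or saturated capture. But that would pull down ratios generally, and most exceed 5. The lysates are also combined before click chemistry and enrichment, so limiting reagents or beads should affect both isotopic forms equally. Probe depletion at the low dose would raise ratios and hide hits.

My second suspect would be selective loss of a peptide at the high dose. Modification of a neighbouring lysine could block trypsin cleavage and move the signal into a different peptide, or the protein could be shed. Either would follow the dose through a label swap and escape the BCA assay. However, turning a ratio of 10 into 2 requires losing 80% of the expected signal. That is conceivable for a few lysine clusters but unlikely across 100 sites when most lysines are far from saturation. Another site on the same protein with a high ratio would argue against protein loss.

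I would therefore accept these roughly 100 sites, about 7% of the total, as hyper-reactive candidates and move ahead. I would rank them by confident site assignment, extracellular topology, biological relevance and proximity to a pocket or binding interface. Then I would screen lysine-directed fragments by competition on live cells, using a subsaturating probe dose or short pulse, since reactivity towards one probe does not establish ligandability. For the best hits, I would confirm the site and its functional importance with lysine-to-arginine mutants.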